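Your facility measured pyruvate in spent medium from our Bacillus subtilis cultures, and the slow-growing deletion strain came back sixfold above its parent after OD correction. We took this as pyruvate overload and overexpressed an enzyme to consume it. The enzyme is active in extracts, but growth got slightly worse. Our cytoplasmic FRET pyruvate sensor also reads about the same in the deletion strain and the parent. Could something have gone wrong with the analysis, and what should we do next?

The analysis is probably fine, because the two results are compatible. Spent medium shows what the cells have excreted and not taken back, while the sensor shows what remains inside. My best bet is that the mutant spills pyruvate as a symptom of another bottleneck. Your enzyme may then have drained a normal pool or simply added an expression burden.

The likeliest bottleneck is that glycolysis outruns pyruvate dehydrogenase, the TCA cycle or respiration. Measure glucose, acetate, lactate, acetoin and 2-oxoglutarate in leftover medium. Low acetate relative to pyruvate suggests pyruvate dehydrogenase, so try supplementing with 10 mM acetate or thiamine. High lactate suggests trouble reoxidizing NADH, so improve aeration. High 2-oxoglutarate points toward the TCA cycle or nitrogen assimilation, so try glutamine or 0.2% casamino acids.

Sampling could also explain the difference. B. subtilis takes pyruvate back up once glucose runs out, so the parent may have cleared its medium while the mutant was still excreting. Dividing by a lower OD magnifies that gap, so compare the raw concentrations too.

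Less likely, the sensor is saturated in both strains and hides a real increase. Check that its signal falls on carbon starvation and rises above the growing baseline with added pyruvate. If it does not, measure pyruvate in rapidly filtered, quenched cells, correcting for medium carryover.

I would set the overexpression aside and grow the parent, mutant and complemented mutant in triplicate, taking five or six samples through exponential growth and glucose exhaustion. Record OD and pH, then filter and freeze promptly. Plot pyruvate against biomass: a steeper slope in the mutant during growth means real overflow, while a gap that appears only later means reuptake. We can check the measurement by rerunning your original samples with a dilution and a pyruvate spike.

If complementation restores growth but no supplement does, sequence a few faster-growing suppressors, which often point to the real limitation.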